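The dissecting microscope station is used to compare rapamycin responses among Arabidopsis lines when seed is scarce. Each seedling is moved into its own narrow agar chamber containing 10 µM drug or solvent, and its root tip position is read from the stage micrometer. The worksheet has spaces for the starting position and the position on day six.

1. Read tip positions every 24 hours as well. Inhibition can end within two days, possibly through precipitation, so six-day displacement can understate it.
2. Subtract successive readings, because running totals hide recovery.
3. Divide each line's mean daily advance on drug by its solvent mean for that day. This corrects for vigour and age.
4. Plot these ratios, since fading is not established for these chambers.
5. Compare lines over one shared window before the ratios return towards 1, because later growth dilutes differences. Use totals only if inhibition proves steady.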